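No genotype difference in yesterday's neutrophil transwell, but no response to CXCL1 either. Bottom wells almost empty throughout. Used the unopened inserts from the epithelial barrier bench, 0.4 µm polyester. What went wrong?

The pores were too small. Neutrophils cannot squeeze through 0.4 µm membranes, which are designed to pass solutes while holding cells back, so yesterday's run says nothing about genotype or CXCL1. Use 3 µm inserts, or 5 µm if you can accept higher background.

For the repeat in a 24-well plate:

- Use freshly isolated neutrophils in RPMI with 0.5% BSA, adding 200,000 in 100 µl above and 600 µl of medium below. Check for bubbles under the membrane.
- Try CXCL1 at 10, 30 and 100 ng/ml, since the response can fall at high concentrations. Include medium alone and 10 nM LTB4 or C5a as a positive control.
- Incubate for 60 to 90 minutes at 37°C, then add EDTA to 5 mM in the lower well and chill for ten minutes to release adherent cells.
- Count with beads by flow cytometry, and express migration as a percentage of a well loaded directly with the input cells for each mouse.

Run wild-type cells first, looking for migration several times above background. If only the positive control works, try fresh CXCL1 and check surface CXCR2, which falls when cells are activated during isolation. If nothing works, check viability and stain the underside of the membrane for cells that crossed but stayed attached.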